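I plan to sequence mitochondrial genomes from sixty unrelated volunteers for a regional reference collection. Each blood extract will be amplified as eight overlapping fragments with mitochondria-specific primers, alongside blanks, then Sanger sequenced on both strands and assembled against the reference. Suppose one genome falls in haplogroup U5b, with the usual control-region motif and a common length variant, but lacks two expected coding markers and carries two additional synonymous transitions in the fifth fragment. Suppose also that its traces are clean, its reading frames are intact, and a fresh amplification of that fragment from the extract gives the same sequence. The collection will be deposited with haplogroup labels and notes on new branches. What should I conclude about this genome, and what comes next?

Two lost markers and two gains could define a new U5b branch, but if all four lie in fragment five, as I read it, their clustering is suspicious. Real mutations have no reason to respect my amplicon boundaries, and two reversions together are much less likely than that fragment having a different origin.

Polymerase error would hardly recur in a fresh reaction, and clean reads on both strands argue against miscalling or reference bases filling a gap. A swapped tube would have been corrected by the repeat only if the swap involved fragment five. I should ask the same question of the parts that looked normal: how do I know they belong to this person? I do not, since another volunteer's DNA would give a perfectly convincing U5b sequence. The two missing markers and two gains might simply be this person's true lineage, set within fragments from someone else. Further work on fragment five alone could keep confirming it while the haplogroup remained wrong.

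I cannot yet claim a new branch or even the U5b label. Before deposition, I will return to the original extract and re-amplify the other seven fragments, reading their lineage-defining positions. I will also compare the existing sequence with the rest of the batch for a possible donor. If the fresh fragments differ, I will rebuild the genome entirely from new data and reclassify it. If they hold and no second lineage explains fragment five, I will record the four differences as private.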